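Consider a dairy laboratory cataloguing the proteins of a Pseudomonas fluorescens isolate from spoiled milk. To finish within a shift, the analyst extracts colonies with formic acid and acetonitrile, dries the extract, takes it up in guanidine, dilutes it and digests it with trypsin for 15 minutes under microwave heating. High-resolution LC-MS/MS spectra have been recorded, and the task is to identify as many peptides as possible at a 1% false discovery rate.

Begin by allowing five missed cleavages and peptides up to about 6,000 Da, with length and charge limits to match. Such brief digestion can leave most peptides partly cleaved, and the customary limit of two hides many by never scoring their sequences. Plot all fragmented precursor masses, M = z × (m/z − 1.0073), looking for a large share above 3,000 Da. Then search at limits of two through five, going higher if counts keep climbing, and adopt the smallest near the plateau. Expect two to three times as many peptides, but confirm this, because the supporting evidence is narrow.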